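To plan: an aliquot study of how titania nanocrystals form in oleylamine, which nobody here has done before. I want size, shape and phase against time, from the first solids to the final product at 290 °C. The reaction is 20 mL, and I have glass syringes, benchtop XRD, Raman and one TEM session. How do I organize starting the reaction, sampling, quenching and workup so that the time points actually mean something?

I'll heat everything together under nitrogen at a fixed 5 °C/min, logging time and internal temperature. A rehearsal will locate the first solids and show how much material XRD needs.

Then I'll take eight 0.4 mL aliquots: just before solids appear, at onset, midway up the remaining ramp, and after 0, 5, 15, 30 and 60 minutes at 290 °C. Each gets a dry, purged glass syringe with a locking steel needle and goes into 2 mL of cold, dry toluene.

I'll wash all identically with dry acetone, keeping the supernatants. Moisture can turn leftover precursor into titania, so an unheated blank gets the same workup.

XRD and low-power Raman come first, to pick five samples for TEM. If early aliquots yield too little, I'll stop whole batches there instead.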